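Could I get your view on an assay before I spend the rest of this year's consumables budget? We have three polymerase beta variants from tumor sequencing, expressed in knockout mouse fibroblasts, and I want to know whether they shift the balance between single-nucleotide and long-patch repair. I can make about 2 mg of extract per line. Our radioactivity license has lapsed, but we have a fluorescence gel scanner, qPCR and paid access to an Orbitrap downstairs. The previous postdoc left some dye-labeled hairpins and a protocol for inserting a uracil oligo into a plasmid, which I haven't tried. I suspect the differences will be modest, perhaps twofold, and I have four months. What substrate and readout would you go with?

I'd use the uracil plasmid, repair it with heavy isotope-labeled dNTPs, and measure a short restriction fragment on the Orbitrap. Mass shifts give the patch distribution within each sample, which suits a twofold effect. Hairpins can underreport long-patch repair because PCNA slides off free ends.

1. Before ordering, confirm that the facility runs intact oligonucleotides by negative-ion LC-MS, and have them establish sensitivity with a synthetic fragment of about 20 nucleotides.
2. Spend the first month making closed circular uracil and undamaged plasmids. UDG plus APE1 should nick nearly all of the uracil preparation. Ligation leaves them relaxed, so supercoil half with gyrase and ATP, repurify, and check on an intercalator-free gel.
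3. Pilot with spare wild-type extract, dialyzed to remove unlabeled dNTPs. Start with 50 µg protein, 0.5 to 1 µg plasmid and 20 µM of each heavy dNTP, plus magnesium and ATP regeneration. Include a tetrahydrofuran substrate as a long-patch control. Try both topologies, since relaxed DNA can understate long patches, though the effect may be small in mammalian extract. Continue with whichever lets you measure both patch classes well.
4. Compare the variants with wild-type and empty-vector lines at two time points, using three independent extracts and checking polymerase beta levels by western. Keep topology, downstream sequence and extract concentration fixed, as each can shift the balance. Your 2 mg allows only about 40 reactions per line.

If the pilot fails by week six, keep the plasmid and use the scanner, comparing fluorescent nucleotide incorporation at the first and downstream positions. That is cheaper, but dye bias makes it only comparative. Use the hairpins to match extract activity, and skip qPCR, which won't readily resolve patch length.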